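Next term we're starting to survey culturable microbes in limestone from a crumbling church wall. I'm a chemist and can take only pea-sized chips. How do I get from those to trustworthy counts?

Crush each chip to powder and plate the whole slurry, because many cells live in pores or stay attached to grains. Collect three to five chips per zone with sterile tools, include sound stone, keep them cool and process within a day.

Weigh each chip, grind it briefly in a sterile mortar, and add 9 mL of sterile saline per gram, with 0.01% Tween 80. Avoid dissolving it in acid, which kills cells. Vortex for two minutes and make four further tenfold dilutions, mixing just before each transfer.

Spread 100 µL of each in triplicate on R2A with 50 mg/L cycloheximide (toxic) for bacteria, and on malt extract agar with 50 mg/L chloramphenicol for fungi. Incubate at 20 to 25 °C and count weekly for four weeks. Add plates with 5 to 10% salt for salty stone, or BG-11 in the light for green growth.

Use plates with 30 to 300 colonies, fewer for fungi, and report CFU per gram, correcting for moisture with a spare chip. One colony from the first slurry means about 100 CFU/g, your detection limit. Treat chips as your replicates.

Practise on fallen stone first, comparing grinding times and choosing the shortest that gives the plateau count. Run a baked chip as a blank and spike another before grinding to check survival.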